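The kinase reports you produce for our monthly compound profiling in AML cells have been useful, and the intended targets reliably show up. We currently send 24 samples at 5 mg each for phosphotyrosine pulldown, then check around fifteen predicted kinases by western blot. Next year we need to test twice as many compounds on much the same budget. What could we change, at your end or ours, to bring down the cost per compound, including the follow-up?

I'd start with the westerns, since fifteen per round is a lot of antibody and labour when the targets already show up reliably. Blot the intended target and two or three unexpected kinases that would change a decision, and only for compounds you're advancing. Many tyrosine kinases' activation loop sites will already be in the MS data.

At our end, the biggest potential saving is TMT multiplexing, with one pulldown on each pooled set. Forty-eight samples fit into three 18-plexes with a shared reference, typically at 0.5 to 1 mg each. That cuts culture, antibody and instrument time, but labelling this much peptide is expensive and ratios compress, so it needs pricing against label-free DIA with 1 to 2 mg and shorter gradients. DIA is the better choice if compounds arrive irregularly.

At yours, screen in one cell line at one dose and one early time, around an hour, sharing vehicle controls across compounds treated that day. If you use triplicates, duplicates should do for screening, but keep three or four vehicles.

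Before switching, send split lysates from two familiar compounds to compare 5, 2 and 1 mg. Judge the result on whether the weaker off-targets survive, since those disappear first.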